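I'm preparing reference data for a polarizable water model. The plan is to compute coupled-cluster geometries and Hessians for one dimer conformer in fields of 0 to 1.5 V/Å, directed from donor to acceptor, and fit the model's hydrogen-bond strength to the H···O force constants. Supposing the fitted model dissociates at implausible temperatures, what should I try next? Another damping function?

**Best answer:** Look at the fitting target first. You are training on the response to a tiny displacement and testing on complete separation. The first depends on a well's curvature and the second on its depth, and a perturbation that reshapes the well needn't change them in step.

Here the field redistributes electrons across both molecules, while your force constant samples only the contact near equilibrium. You could fit it perfectly and still overbind or underbind, then wrongly blame the damping.

Make binding energy your measure of strength. At every field, subtract the dimer's energy from the sum for two monomers optimized in that same field, dipoles aligned, using CCSD(T) at the basis set limit. Keep the donor O–H red shift as a qualitative cross-check above about 0.5 V/Å. Near that field it suggests strengthening while binding slightly weakens, so fit the strength parameter to the energies.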